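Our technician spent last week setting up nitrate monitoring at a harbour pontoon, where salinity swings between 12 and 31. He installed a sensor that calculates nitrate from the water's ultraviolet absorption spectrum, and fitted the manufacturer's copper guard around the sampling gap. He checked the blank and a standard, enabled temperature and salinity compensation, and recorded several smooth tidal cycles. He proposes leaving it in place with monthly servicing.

This sensor measures nitrate's own ultraviolet absorption, with no reagents, and that makes the copper guard a reasonable choice.

Copper is a concern when an instrument relies on Griess chemistry. There, leached metal can become Cu(I), through vanadium reagent or apparently through stabilisation by estuarine thiols and chloride. Cu(I) is thought to destroy the diazonium intermediate, giving low readings despite good calibrations. His instrument forms neither that intermediate nor a dye, so the interference has nothing to act on. Changing to plastic or running a thiol challenge would bring no benefit here.

He should go ahead as proposed. At each visit, he should clean the optical windows, check the deionised water blank and make sure the guard lets water pass freely. Temperature and salinity compensation should stay enabled because bromide in seawater also absorbs ultraviolet light. An occasional bottle sample provides the ordinary check on drift and on absorption by dissolved organic matter. If readings jump after cleaning, he should shorten the service interval. The installation is approved with its guard in place.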